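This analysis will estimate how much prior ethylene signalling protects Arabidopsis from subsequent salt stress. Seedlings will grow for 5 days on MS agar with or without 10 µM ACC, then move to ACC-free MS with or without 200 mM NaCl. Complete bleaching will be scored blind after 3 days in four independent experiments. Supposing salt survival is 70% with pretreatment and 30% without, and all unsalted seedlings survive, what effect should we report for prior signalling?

Complete bleaching reflects chlorophyll loss as seedlings die, and full survival without salt shows that neither ACC nor transfer causes it alone. If pretreatment gave no protection, you would expect about 30% survival in both salted groups.

One alternative is that ACC carried inside the seedlings keeps generating ethylene during salt exposure. To explain the result, this would have to provide most of the protection after transfer. However, a tiny seedling holds little free ACC, and that pool is oxidised, conjugated into largely inactive forms or diluted into fresh agar, while ethylene itself escapes quickly. I would expect a declining tail lasting hours, as a rough estimate, against five days of pretreatment and three days of salt. Some early overlap is plausible, but it is unlikely to account for such a large difference. Proteins and growth changes that persist from the earlier signalling are part of the effect you want to measure.

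I would report that ACC pretreatment increased three-day survival on 200 mM NaCl by 40 percentage points, from 30% to 70% (about 2.3-fold), with a confidence interval from your four experiments. It is reasonable to interpret this as protection by prior ethylene signalling.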